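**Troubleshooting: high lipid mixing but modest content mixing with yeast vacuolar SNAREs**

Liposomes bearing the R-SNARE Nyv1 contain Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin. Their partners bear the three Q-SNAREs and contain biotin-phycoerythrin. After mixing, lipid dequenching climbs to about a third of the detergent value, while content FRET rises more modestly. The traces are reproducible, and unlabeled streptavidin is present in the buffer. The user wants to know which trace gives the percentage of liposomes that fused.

**Likely cause.** Possibly neither does. Both amplitudes can depend on which population carries which probes. Basic SNARE residues might extract anionic dyes without fusion, or a few active liposomes might fuse repeatedly, skewing the content probe ratio. Both explanations are unproven, and replicates and leakage controls cannot expose the dependence.

**Remedy.** Run the same reaction with the probes exchanged.

1. Make four batches. Give R1 and Q2 1.5 mol% of each lipid dye plus trapped Cy5-streptavidin. Trap biotin-phycoerythrin in Q1 and R2.
2. Begin with 1:600 protein:lipid, 4 µM of each content probe during loading, and 0.25 mM lipid per population.
3. Check that corresponding batches match in lipid concentration, protein incorporation, size and probe spectra with and without detergent. A poor batch can imitate a labeling effect.
4. Run R1 + Q1 beside R2 + Q2 for every condition, across independent preparations. Include 5 µM external unlabeled streptavidin, except in the content detergent calibration.
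5. If available, include an efficient reference reaction to see whether these batches can give agreeing signals.
6. Calibrate both membranes at several dye densities using E = 1 − F/F₀, where F and F₀ are dilution-corrected donor intensities before and after detergent. From density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), only about 15–20% here. A third of maximum therefore needs explaining.
7. Titrate each content probe against the other. Expect Cy5-streptavidin to saturate near 1:1, while phycoerythrin can keep raising the signal at fourfold excess.

**Reading the result.** Report both orientations. If they differ beyond preparation variability, quote neither, nor their average, as percent fusion. Agreement supports fusion when backed by content mixing and calibration. Lipid asymmetry occurs with vacuolar SNAREs, but evidence for content asymmetry is limited to neuronal SNAREs and one probe pair, so check both channels yourself.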